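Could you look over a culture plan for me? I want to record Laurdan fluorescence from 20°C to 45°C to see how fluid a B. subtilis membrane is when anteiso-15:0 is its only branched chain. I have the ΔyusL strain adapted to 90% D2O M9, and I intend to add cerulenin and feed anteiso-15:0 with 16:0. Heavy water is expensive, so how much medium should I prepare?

Most people would make enough for two 1:20 passages, expecting that to remove all but a quarter of a percent of the original chains. You could then be measuring cells that aren't ready. Accounts of this system put the combined time for clearance and adaptation at five to eight passages.

Use small cultures at 37°C, with 8 mg/L of each fatty acid, 10 g/L fatty-acid-free BSA and 50 µg/mL fresh cerulenin. Titrate your batch first to check that the dose arrests growth and permits rescue. Include a tube without fatty acids throughout, and if it turns cloudy, restart with newly titrated drug.

Transfer at an OD600 of 0.8–1.0, noting the hours taken. Expect slower growth than in untreated cells. Send the starter and each passage for GC/MS, and watch the branched chains you aren't supplying, since they bear directly on your question. Decide beforehand how much of them you can accept.

Buy enough heavy water for eight passages and their controls, and run the temperature scan once those chains are below your cutoff and successive passages take about equally long.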